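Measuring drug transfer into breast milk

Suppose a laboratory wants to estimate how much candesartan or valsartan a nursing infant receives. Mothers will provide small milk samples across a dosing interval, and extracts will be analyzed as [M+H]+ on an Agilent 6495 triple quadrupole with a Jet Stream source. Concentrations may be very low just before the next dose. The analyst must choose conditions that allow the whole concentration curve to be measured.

Begin with 1 mM ammonium fluoride in the mobile phase, in place of 0.1% formic acid. Formic acid is the customary choice for protonated analytes, yet on at least one 6495 with this source, most sartans give roughly ten times the response with fluoride. Following custom can therefore sacrifice about nine tenths of the signal, which matters most in the late samples.

Run solvent standards first. With 2 µL injections, expect quantification limits of a few tenths of a ng/mL. Milk brings its own background and suppression, and a tenfold improvement in limits has not been established for real samples. Determine the working limit in spiked milk, using an extraction validated for that material and labeled surrogates added beforehand.

Then confirm the choice of additive in the extract itself.

1. Spike a blank milk extract with both drugs at 5–10 ng/mL.
2. Widen the acquisition windows, so that a shift in retention cannot be mistaken for a loss of signal.
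3. Inject 2 µL three times with 0.1% formic acid, flush the system, and inject 2 µL three times with 1 mM ammonium fluoride. Leave the column, gradient and source settings unchanged, so that any difference belongs to the additive.
4. Compare peak area and signal-to-noise for the weaker transition of each drug. That transition is usually the first to disappear as concentration falls, and a larger peak helps little if the noise grows with it.

Give the deciding vote to whichever drug is expected to lie closest to its quantification limit. If fluoride fails to improve that drug's signal-to-noise, use formic acid. If it does improve it, validate the milk assay with 1 mM ammonium fluoride and use it for the entire dosing interval.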